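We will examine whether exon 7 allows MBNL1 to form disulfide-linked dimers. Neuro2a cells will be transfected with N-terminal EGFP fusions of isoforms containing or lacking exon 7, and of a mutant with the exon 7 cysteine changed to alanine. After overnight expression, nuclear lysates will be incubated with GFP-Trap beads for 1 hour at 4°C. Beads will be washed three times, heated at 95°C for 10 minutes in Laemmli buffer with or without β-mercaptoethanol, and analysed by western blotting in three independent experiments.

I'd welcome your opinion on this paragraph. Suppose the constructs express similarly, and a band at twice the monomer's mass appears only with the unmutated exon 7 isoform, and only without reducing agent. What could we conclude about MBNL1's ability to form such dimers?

The protocol includes no thiol-blocking agent, such as N-ethylmaleimide, so cysteines remain free to oxidize during lysis and the hour on beads. That would matter for a claim about how much dimer exists in living nuclei. Your question, however, is whether exon 7 enables MBNL1 to form the bond, and a disulfide formed in lysate still demonstrates that ability. Indiscriminate oxidation is also a poor explanation, because the control proteins retain EGFP and MBNL1's other cysteines, receive identical handling and give no upper band.

The result would therefore support the conclusion that MBNL1 can form disulfide-linked dimers dependent on the exon 7 cysteine. Loss with β-mercaptoethanol identifies the linkage, the isoform comparison implicates the exon, and the alanine mutant identifies the required residue. The doubled mass makes a homodimer the natural reading, and similar expression excludes a simple abundance effect.

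The design suits its aim. Please name the blotting antibody, and add alkylation before lysis if you later extend the claim to intact cells.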